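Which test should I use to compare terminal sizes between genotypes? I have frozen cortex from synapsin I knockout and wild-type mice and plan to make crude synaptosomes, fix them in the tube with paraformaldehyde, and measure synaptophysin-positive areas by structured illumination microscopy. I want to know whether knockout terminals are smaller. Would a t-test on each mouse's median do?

Each area comes from software outlining a connected patch of signal, so terminals stuck together can become one large terminal. They stick during pelleting and standing, even unfixed. Paraformaldehyde then adds clumps, even at 1% for 10 cold minutes with glycine afterward. A size difference could therefore reflect stickiness.

Switch to the crosslinker EGS, which adds no noticeable clumping, although only visual inspection backs the comparison. Resuspend in ice-cold PBS, make one pass through a 27-gauge needle, and fix with 2–2.5 mM EGS in PBS for 10 minutes. After quenching (50 mM glycine, pH 7.0, 30 minutes, 4°C), allow an hour for attachment to positively charged glass. Spin and wait as little as possible throughout.

How many aggregates remain is an open question, and agreement with unfixed or diluted samples won't settle it. For each genotype, dye two portions separately, mix them before processing, and count objects containing both colors. If they turn up, cut more spins and delays and look again. Once both genotypes pass, run your t-test on the per-mouse medians.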